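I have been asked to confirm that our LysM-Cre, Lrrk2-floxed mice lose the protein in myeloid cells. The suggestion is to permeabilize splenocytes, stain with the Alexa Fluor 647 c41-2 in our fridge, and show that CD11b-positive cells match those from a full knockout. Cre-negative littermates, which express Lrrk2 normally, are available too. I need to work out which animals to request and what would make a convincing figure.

I could easily "confirm" deletion in a mouse whose Cre had done nothing. Normal spleen cells have too little Lrrk2 for this conjugate to lift them above knockout background, although it does bind the mouse protein. Matching the knockout would therefore prove nothing.

If I want flow in the figure, I must first titrate the stain on two or three Cre-negative mice and full knockouts together, gating on live CD45-positive, CD11b-positive cells. WT-Lrrk2 BAC spleen would be my positive control, and I expect only that sample to separate.

Using BAC mice and subtracting knockout medians is a good way to measure overexpressed Lrrk2, but it cannot answer my question. The transgene is not floxed and would keep making protein after Cre acted.

I need native protein, and N241/34 detects that on blots of cultured wild-type macrophages. PCR for the recombined allele in sorted myeloid cells and lymphocytes can address lineage specificity.

I will request conditional mice, Cre-negative littermates and a full knockout, culture their macrophages, and build the figure around the blot and PCR.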